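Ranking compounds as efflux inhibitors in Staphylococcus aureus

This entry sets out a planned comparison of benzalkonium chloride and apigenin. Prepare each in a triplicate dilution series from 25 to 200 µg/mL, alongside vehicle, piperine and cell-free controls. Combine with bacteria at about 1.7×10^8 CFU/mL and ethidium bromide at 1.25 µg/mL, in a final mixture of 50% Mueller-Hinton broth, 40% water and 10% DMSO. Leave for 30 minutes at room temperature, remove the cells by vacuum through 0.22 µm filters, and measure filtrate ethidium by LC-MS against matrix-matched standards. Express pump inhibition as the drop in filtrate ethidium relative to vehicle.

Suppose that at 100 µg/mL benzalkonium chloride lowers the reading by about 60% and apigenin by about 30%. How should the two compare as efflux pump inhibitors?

Your filtrate loses ethidium whenever the cells retain more, whether because export slows or because entry becomes easier. Benzalkonium chloride is a membrane-disrupting detergent that typically inhibits S. aureus at a few µg/mL. At 100 µg/mL, roughly 0.3 mM, you are tens of times above that, with around a billion molecules per CFU. Broth will bind some, but extensive permeabilisation is likely within minutes, and even 25 µg/mL is suspect.

Could damaged cells hold enough dye? You add about 3 µM ethidium, so a 60% drop needs at most about 2 µM to be bound. Your cells supply roughly a few µM of DNA base pairs and several times as much RNA, which can plausibly take up that amount. Dead cells stay on the filter with their bound dye, so killing alone could produce the whole signal. Cell-free controls and matched standards cannot reveal this.

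Apigenin is much less disruptive, but 100 µg/mL may exceed its solubility even in 10% DMSO. Your cell-free wells should reveal any dye lost with precipitate, although the effective dose would remain uncertain.

You cannot rank the two as pump inhibitors from these numbers. Benzalkonium's 60% most likely reflects membrane damage, while apigenin's 30% is compatible with inhibition but does not prove it. Repeat at concentrations that preserve viability and membrane integrity in this mixture, probably around or below 1 µg/mL for benzalkonium, and check that the effect shrinks in a norA deletion strain.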